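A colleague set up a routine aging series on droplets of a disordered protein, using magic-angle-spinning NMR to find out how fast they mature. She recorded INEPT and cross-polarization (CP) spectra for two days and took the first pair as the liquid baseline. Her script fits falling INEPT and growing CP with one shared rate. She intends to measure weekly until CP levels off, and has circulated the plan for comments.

The shared rate is the main thing to change. After a slight dip, INEPT can strengthen and sharpen for weeks even though solid has built up. The probable reason is that the remaining liquid protein tumbles faster and loses less signal during transfer. Her script cannot represent this, so she should fit independent early slopes and let INEPT turn upward.

Both ends of the schedule also need attention. Solid can appear within hours, so her baseline may contain some. INEPT can keep growing after CP flattens, so she should continue beyond that point.

If areas rise by more than the roughly 10% uncertainty between sessions, she should compare linewidths and divide each area by exp(−tH/T2H − tC/T2C). This uses the total proton and carbon transfer delays and their transverse relaxation times, which she should start measuring now. Supernatant gels and microscopy on parallel samples will test for proteolysis and dissolution.

Not every lab sees this behavior, so her own extended series must decide whether it applies.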